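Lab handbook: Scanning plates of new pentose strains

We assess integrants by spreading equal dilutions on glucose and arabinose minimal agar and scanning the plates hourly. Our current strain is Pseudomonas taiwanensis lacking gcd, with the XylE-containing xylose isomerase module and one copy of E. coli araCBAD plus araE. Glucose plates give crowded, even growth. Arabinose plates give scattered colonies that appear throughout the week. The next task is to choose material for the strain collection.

1. Record colony counts and appearance times separately from expansion rates. Rare, late colonies may be mutants, so banking the largest could preserve an unknown genotype.
2. Restreak colonies originating from independent cultures. Prompt, even regrowth on arabinose suggests a heritable change.
3. Sequence their cassettes before adding transport or strengthening promoters, because an imported gene may be doing harm. Recurrent stops or frameshifts mark a gene for removal. Follow missense changes with a deletion, since the function may still be required.
4. Plate an araCBAD-only construct alongside. In this host it supports good arabinose growth, whereas araE is detrimental even in one copy behind its own promoter. Glucose plates will not expose this.
5. Recreate the suspected change in the unevolved parent, and compare lag and ln(OD) slope with the isolates in liquid medium. Bank it when both match. This check is essential because the outcome is not consistent across labs.
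6. Try graded, weak transporter expression only if the minimal construct fails, since other hosts or low sugar levels may need extra uptake.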